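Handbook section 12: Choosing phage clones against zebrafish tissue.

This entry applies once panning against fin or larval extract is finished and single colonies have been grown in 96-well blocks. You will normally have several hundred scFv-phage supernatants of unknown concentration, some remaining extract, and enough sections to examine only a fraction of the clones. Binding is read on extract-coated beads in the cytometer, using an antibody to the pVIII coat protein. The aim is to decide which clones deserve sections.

The essential rule is to add the primary antibody while the supernatant is still on the beads. Some phage adhere whatever scFv they carry, and if you wash first, these stain well enough for a high producer to pass as a binder. Free phage probably absorb the spare antibody and take it away in the later wash, though this mechanism has not been tested.

1. Couple extract covalently to 300 nm carboxyl magnetic beads. Stain with antibodies to known extract proteins to show that coating worked.
2. Dilute phage lacking scFv from 10^8 to 10^10/mL, and process the series with and without a wash before the primary. Use the workflow with the flattest, least variable background, because one threshold must fit every well. Expect this to be the version below, but check, as experience is limited to one system. Add a known binder if you can, to see that it stays detectable.
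3. Combine 40 µL of beads, carrying about 200 ng of protein, with 100 µL of supernatant. Leave overnight at 4°C for binding.
4. Add mouse anti-pVIII directly, at 1 µg/mL, and shake for one hour at room temperature. Do not wash, spin or exchange buffer first, since even pelleting and decanting removes the competing phage.
5. Spin at 8,000 × g for 10 minutes, adjusted for your beads and plates. Discard the liquid and wash once in PBS to clear free phage and the antibody they hold.
6. Stain with fluorescent anti-mouse secondary at about 4 µg/mL, and take the geometric mean of 10,000 events.
7. Divide by the average of the control series. Two or more is a practical, arbitrary pass mark.
8. Titre and sequence passing clones and try them on sections, because brightness also depends on yield, display and antigen abundance.

Repeat step 2 before using more primary, which could cancel the benefit, or when changing beads, wash buffer or titre range.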